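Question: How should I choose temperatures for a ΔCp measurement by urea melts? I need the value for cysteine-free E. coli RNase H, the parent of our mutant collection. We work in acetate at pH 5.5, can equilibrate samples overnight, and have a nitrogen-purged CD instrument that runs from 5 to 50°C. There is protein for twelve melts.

Best answer: People usually fret about cold cuvettes fogging, but your nitrogen purge handles that.

I'd ask instead whether the equation describes everything in the range, because a fit hides missing ingredients inside the terms it does have. Brain spectra fitted without a macromolecule term can look excellent while the GABA term probably swallows neighbouring signals.

That requires something for the model to miss. In wild-type RNase H there is: apparent ΔG flattens below 15°C, even with reducing agent, and drags ΔCp down. But the anomaly depends on a cysteine, and your protein has none. The cysteine-free variant follows the ordinary curve, and it is the variant's own value that you want.

So use the full range, with duplicates at, say, 5, 15, 25, 35, 42 and 50°C. Fit them all to the Gibbs-Helmholtz equation, including the cold points, which constrain the curvature strongly.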